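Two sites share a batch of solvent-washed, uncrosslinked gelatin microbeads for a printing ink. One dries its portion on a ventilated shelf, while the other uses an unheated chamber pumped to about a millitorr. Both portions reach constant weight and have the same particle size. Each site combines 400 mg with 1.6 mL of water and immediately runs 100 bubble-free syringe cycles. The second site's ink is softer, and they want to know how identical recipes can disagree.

Let w(i) be the fraction of bead surface hydrated at cycle i. Since bonding needs both water and shear, the opportunity to bond scales roughly as

B = w(1) + w(2) + … + w(100).

Matching recipes fixes only the number of terms. High vacuum slows wetting, even unheated, which shrinks the early terms and hence B.

Two remedies follow. Make w rise quickly by drying in air at atmospheric pressure for 24 hours, at 25 °C and about 25% relative humidity. Alternatively, start w near one by soaking the chamber-dried beads for an hour before mixing. Restored stiffness confirms that hydration was responsible.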